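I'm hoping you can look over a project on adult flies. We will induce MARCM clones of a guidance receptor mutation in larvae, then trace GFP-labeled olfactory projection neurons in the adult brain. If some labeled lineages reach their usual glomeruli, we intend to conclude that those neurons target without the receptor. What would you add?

I would add a genotype check. In the larval central brain, tub-GAL80 expression can lapse without recombination, labeling heterozygous lineages. How far this affects adult brains is unsettled, so begin with the larval precautions. Use one GAL4 and two tub-GAL80 copies distal to the FRT on the same arm, and check background in about 20 hemispheres each from matched shocked and unshocked adult siblings. Stain for the receptor, or try a distal GAL4-independent marker on the GAL80 arm, which real clones lose. Call targeting receptor-independent only in lineages shown to be mutant.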